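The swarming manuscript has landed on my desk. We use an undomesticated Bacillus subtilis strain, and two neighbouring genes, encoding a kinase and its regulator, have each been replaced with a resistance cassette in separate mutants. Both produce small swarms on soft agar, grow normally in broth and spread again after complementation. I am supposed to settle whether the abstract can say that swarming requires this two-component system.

I should test a deletion of both genes before approving that sentence. Our mutants could be stalled by whichever protein they still make, while cells with neither might swarm freely. Rescue leaves this open, since it gives the stranded protein its partner back.

I will build the double and remake the singles as unmarked, in-frame deletions. Because the genes are adjacent, I can reuse the outer flanks with compatible junction primers. Each mutant gets its missing genes at near-native expression, with empty-vector controls for all three and the parent. Everything goes on one batch of agar, and I will compare the double's diameter with the parent's and each single's.

A defect in the double, reversed by both genes, supports a requirement for normal swarming. To call the system dispensable on these plates, I need a confidence interval excluding a meaningful reduction. Mere nonsignificance will not do.

If only the singles stall, I will put each gene back into the double alone, then try phosphorylation-site variants if the defect returns. Cross-talk is only a hypothesis, so I will also check expression of the remaining partner and neighbouring genes.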